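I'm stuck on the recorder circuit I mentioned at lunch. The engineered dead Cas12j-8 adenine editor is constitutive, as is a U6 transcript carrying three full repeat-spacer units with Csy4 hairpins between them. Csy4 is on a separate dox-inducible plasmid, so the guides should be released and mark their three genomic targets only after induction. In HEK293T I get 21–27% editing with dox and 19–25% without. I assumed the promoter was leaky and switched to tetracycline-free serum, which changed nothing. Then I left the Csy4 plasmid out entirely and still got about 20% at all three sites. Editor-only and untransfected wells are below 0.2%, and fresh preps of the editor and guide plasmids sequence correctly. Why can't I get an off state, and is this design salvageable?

Your guides don't need Csy4 to work, as the no-Csy4 control shows. Engineered dead Cas12j-8 editors can use a plain repeat-spacer array in HEK293T cells, even though Cas12j needs its RuvC site to process guides in vitro, so your three full units are already an active array. Csy4 hairpins provide cut sites, but nothing in that design blocks loading. It isn't known whether the editor uses the uncut transcript, relies on cellular nucleases to trim it or retains some processing of its own.

It is salvageable if you move the switch. I'd try these in order:

1. Put the editor under dox control and keep the array, which already works without Csy4. Use a tight promoter such as TRE3G, integrate at low copy and screen several clones, because transient plasmids leak and a recorder accumulates every leak. Check that all three sites still edit at low copy. Keep the tetracycline-free serum and titrate dox from 10 to 1,000 ng/mL.
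2. If background still builds, add protein-level control. A trimethoprim-stabilized DHFR degron is a simple second gate, while a chemically dimerized split deaminase takes more optimization.
3. If the guides must carry the signal, control their transcription with a Tet-operator Pol III promoter and TetR. Inducible Pol II expression with flanking ribozymes is better for eventually recording a natural promoter's activity.
4. If Csy4 must be the input, cage each repeat with a complementary segment that cleavage removes. Expect to screen several designs, since the blocker has to dissociate after cutting.

You don't need the mechanism before rebuilding, but a northern blot with and without editor would help, using Csy4 as the cleavage control. Only long RNA suggests the intact transcript works, whereas guide-sized products suggest trimming or processing. Neither is fixed by tighter Csy4 control.

Test the new version with and without dox on days 3, 7 and 14, aiming for an uninduced rate near your 0.2% background. Start from fresh cells and introduce the guides last, since any cells that have carried both components may already be permanently marked.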